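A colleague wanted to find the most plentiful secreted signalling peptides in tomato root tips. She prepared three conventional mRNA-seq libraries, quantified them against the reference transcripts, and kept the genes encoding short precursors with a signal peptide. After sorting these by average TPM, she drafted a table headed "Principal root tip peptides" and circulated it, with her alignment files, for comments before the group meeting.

Sorting by whole-transcript TPM is standard practice, but it treats every read as evidence of peptide-coding RNA. When a small precursor's reads lie mainly in a long 3′ untranslated region, the gene can score highly while yielding little peptide. The table alone cannot show whether that has happened.

I recommend rebuilding it from spliced genome alignments. After checking the start and stop positions, she should take the mean per-base depth of each coding sequence, with mate overlaps counted once. Dividing by the total for all coding genes and multiplying by a million gives a value to average over her three libraries.

She should then look along each leading gene, and each big mover, in a genome browser. The mature peptide segment needs read support, and an entry lifted by untranslated reads should take its lower, coding-based position. Evenly covered genes should keep roughly their order.

Evidence for this problem is sparse and comes from animals, so her own plots must show whether it matters in tomato. Without peptide measurements, the heading should also say "candidate".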